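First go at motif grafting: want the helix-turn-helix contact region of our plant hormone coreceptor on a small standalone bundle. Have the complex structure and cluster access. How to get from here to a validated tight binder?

I would build new bundles around the fixed motif with RFdiffusion and ProteinMPNN, then test a few dozen.

1. Identify hotspots by inspection and computational alanine scanning. Check whether the hormone or a cofactor contributes to the interface, and if so, retain it in modeling and assays.
2. Generate a few thousand backbones of 60 to 90 residues around the motif, with the partner present to avoid clashes and gain contacts.
3. Design about eight sequences per backbone, fixing the contact residues and any structurally important turn residues.
4. Predict each alone and in complex with AlphaFold. Aim for pLDDT above 85, motif RMSD below 1 Å and interface PAE below 10, though hormone-dependent complexes may score poorly.
5. Express 24 to 48 diverse designs in E. coli, keeping those that are monomeric by size exclusion and helical by CD.
6. Measure affinity by BLI or SPR. Confirm the site through competition with the native coreceptor and loss of binding in a hotspot mutant.
7. Expect to tighten initial hits through partial diffusion or saturation mutagenesis with yeast display. If binding is weak or absent, also try a few single interhelical disulfides, near the motif and joining the far ends of its helices, which may splay even in a stable bundle. The best site is hard to predict, so compare each monomer's affinity with the parent's.

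Rosetta MotifGraft onto known stable bundles is a good alternative if GPUs are scarce. Before ordering genes, get the assay working with the native pair, so that you can trust a negative result.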